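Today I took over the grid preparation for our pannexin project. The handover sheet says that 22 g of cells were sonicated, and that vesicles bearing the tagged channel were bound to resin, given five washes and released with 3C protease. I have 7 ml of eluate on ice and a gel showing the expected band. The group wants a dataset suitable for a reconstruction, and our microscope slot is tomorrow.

Tomorrow's micrographs will be formed by electrons crossing the whole ice layer, including the liquid above and below each channel. In this tube, that liquid probably still holds 3C, cell proteins and bits of membrane. I might never recognise them individually, yet they could drown the signal. Five washes do not rule that out, and concentrating alone would enrich the larger ones.

So I need a sizing column, even though I hate risking material. The vesicles will all run in the void, and the smaller things will trail them.

I will equilibrate the Superose 6 Increase 10/300 with elution buffer in the cold room. After reducing the sample to 0.5 ml on a 100 kDa membrane and spinning it (10,000g, 2 minutes), I will inject and take the peak around 8.5–9 ml. That pool goes down to about 30 µl and directly onto grids.

I hope for much clearer, better-dispersed vesicles, but the evidence is slim. I will reserve some input, match its vesicle concentration, and judge both samples in equally thick ice.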